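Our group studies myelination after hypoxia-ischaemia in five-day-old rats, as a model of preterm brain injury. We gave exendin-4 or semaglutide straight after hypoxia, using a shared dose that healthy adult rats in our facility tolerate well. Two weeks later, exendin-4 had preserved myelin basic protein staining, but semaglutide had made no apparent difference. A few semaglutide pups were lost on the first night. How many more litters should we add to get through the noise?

What stands out is that your dose was cleared in healthy adults and then given to injured newborns. GLP-1 receptor agonists seldom make adults hypoglycaemic. After neonatal hypoxia-ischaemia, however, semaglutide can depress blood glucose within minutes to hours and keep it low into the next day, even when the same dose of exendin-4 does not. Your overnight losses would fit. Because low glucose aggravates brain injury, extra litters might only give you a more precise measurement of benefit cancelled by harm.

This concern comes from limited work in one mouse strain, and the causal link is not settled. Here is how to test it in your rats.

1. Obtain glucose profiles from injured pups on each drug and vehicle, sampling just before treatment, then at half an hour, two hours and one day. This matters most.
2. Account for every death by treatment. Your staining describes survivors, so say so, and present it separately from any analysis that gives dead pups the worst score.
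3. Treat a fall with oral glucose, beginning at 2 mg/g. Repeat the readings, as the drug may outlast one feed.
4. Find a dose for each compound independently, including lower ones. The mouse range for semaglutide, roughly 0.1–0.5 µg/g given once, is only a starting point. Aim for preserved myelin without low glucose or additional deaths.
5. Run vehicle, your present dose and the reduced dose, all both supplemented and unsupplemented. If your present dose beats its matching vehicle only when glucose is supplied, hypoglycaemia was probably hiding the effect.
6. Monitor temperature after the return to the nest, because a drug that cools pups can look more protective than it is.
7. If you doubt brain access, look for a cAMP rise around 30 minutes after dosing as indirect evidence. Moving to subcutaneous injection will not reliably prevent hypoglycaemia.

If the profiles come back normal, review exposure and treatment timing, and then do your power calculation.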